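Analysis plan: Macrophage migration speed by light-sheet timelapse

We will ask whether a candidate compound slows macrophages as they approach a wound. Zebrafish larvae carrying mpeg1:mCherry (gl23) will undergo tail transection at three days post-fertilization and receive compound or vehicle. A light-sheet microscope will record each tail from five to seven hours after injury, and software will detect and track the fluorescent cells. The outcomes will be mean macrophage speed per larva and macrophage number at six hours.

Cell identity will be settled before any speeds are averaged. The red reporter is also carried by a subset of neutrophils, expected to form about one seventh of all labeled wound cells at six hours when both populations are marked. They move faster than macrophages. Accepting every red track would thus inflate both outcomes, and a compound that merely kept neutrophils away could appear to slow macrophages.

1. We will cross gl23 to the neutrophil line mpx:GFP (i114) and enroll only offspring with both reporters.

2. Each time point will include both channels across the whole depth of the tail. Siblings with a single transgene will supply detection thresholds and a check on bleed-through.

3. Analysis will be restricted to the tissue between the end of the caudal vascular loop and the wound margin.

4. Objects will be classified from optical sections as red-only (R), green-only (G) or double-positive (D). Projections will not be used, because they can merge cells at different depths. A D call will require both signals to be spread evenly within one cell boundary.

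5. A reviewer will inspect objects that the software finds in both channels. Overlapping cells will be split, and red cells containing only green inclusions will be returned to R.

6. Tracks from R cells will form the macrophage dataset. Tracks from G and D cells will form the neutrophil dataset.

7. At the six-hour frame, each larva will contribute a macrophage count, R, and a neutrophil count, G + D. For each treatment arm we will also tabulate the double-positive share, D/(R + G + D), and the proportional excess of an uncorrected red count, D/R.

The larva will be the unit of comparison. We will conclude that the compound slows macrophages only if speed is reduced among the R tracks.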